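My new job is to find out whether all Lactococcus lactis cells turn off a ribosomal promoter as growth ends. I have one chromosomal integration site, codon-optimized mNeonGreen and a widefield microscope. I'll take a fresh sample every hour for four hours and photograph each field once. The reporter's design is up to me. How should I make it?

Bleaching won't masquerade as shutdown, since no cell is photographed twice.

What I do need is a protein that disappears, yet is plentiful enough to see in one cell. A degradation tag works during growth as well, and its cost in brightness can't be safely calculated from a half-life or borrowed from another species. If I copied the E. coli habit of using ASV, I might start near background and miss the cells that stay on.

That is a real risk in S. pyogenes, where ASV all but erases the widefield signal from single-copy mNeonGreen, for no known reason. The nominally stable LDD remains visible there and drops by about half within three hours of blocking translation. For Lactococcus this is only a lead. I'll make both endings on its own ssrA tag, plus untagged and promoterless strains at the same locus. I'll check visibility in growing cells first, then measure decay after a translation block, and take LDD if it passes both.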